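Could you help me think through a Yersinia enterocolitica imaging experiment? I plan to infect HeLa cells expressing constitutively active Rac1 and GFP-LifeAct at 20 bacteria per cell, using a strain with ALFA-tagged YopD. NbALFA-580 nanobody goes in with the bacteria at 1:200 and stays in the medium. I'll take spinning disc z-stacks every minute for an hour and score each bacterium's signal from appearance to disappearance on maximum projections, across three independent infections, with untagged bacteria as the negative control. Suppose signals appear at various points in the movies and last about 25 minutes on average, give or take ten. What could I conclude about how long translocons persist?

My first thought is whether the dye simply bleaches. The nanobody binds tightly, so I can't count on free molecules replacing bleached ones, and staggered appearances don't alone exclude bleaching. Still, it would have to erase a signal within about 25 stacks. At roughly 20 planes and 100 ms each, that is under a minute of spinning disc exposure, which a modern organic dye should largely survive at ordinary live-cell power. I would expect some dimming, but probably not enough to set the lifetime. Similar durations when imaging every three minutes would confirm that.

Next I consider the one-hour window. A signal appearing at minute 45 will usually outlast the movie, so keeping only completed tracks favours short ones. That could shift the mean by several minutes without changing its general scale. I would retain unfinished tracks as censored observations and check that vanishing bacteria haven't left the stack.

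Finally, I ask what disappears. Each signal represents a bacterium's collection of translocons, which may form at different times. Sealing the vacuole stops fresh labelling but doesn't remove bound nanobody, so loss plausibly reflects disassembly, dispersal or degradation of labelled YopD.

I would conclude that translocons are transient, remaining detectable on a bacterium for about 25 minutes, give or take ten, in these Rac1-activated HeLa cells. That is a reasonable estimate of how long a bacterium's labelled translocons persist, though it doesn't give the lifetime of a single pore or the time spent injecting effectors.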